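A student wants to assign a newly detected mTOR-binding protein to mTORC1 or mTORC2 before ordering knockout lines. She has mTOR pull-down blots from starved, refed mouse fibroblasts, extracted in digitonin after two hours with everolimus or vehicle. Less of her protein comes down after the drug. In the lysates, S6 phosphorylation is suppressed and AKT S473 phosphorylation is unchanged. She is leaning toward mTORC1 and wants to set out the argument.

The assignment depends on which complexes everolimus can remove from a pull-down, so begin with what produces a band.

1. A partner's background-subtracted signal is approximately P = k × M × f × s. Here k is a detection constant, M is precipitated mTOR, f is the fraction of mTOR carrying that partner in cells, and s is the fraction of those associations surviving extraction.

2. Dividing by M removes differences in capture. Dividing by vehicle on the same blot removes k. Relative recovery is therefore R = (P/M with drug) / (P/M with vehicle), which is the fold change in f × s.

3. Phospho-AKT depends on kinase activity, phosphatases and feedback. It contains no measure of s and does not fix f. An unchanged S473 band therefore cannot establish that R equals one for Rictor.

4. In fact, about two hours of everolimus can lower R for both Rictor and Raptor while sparing S473. A protein carried by either complex could decline, so her observation does not choose between them. This is the step that changes her decision.

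5. She should calculate R for Raptor, Rictor and her protein in about four or more matched biological replicates, with both phosphorylation readouts from the same lysates. A starved sample helps separate a blocked refeeding increase from loss of existing association.

6. She can add sapanisertib at the lowest dose that suppresses substrate phosphorylation. This ATP-competitive drug can lower phospho-AKT while leaving recovery intact, so it tests whether kinase inhibition alone releases her protein.

7. To make the assignment, she should precipitate Raptor and Rictor separately from drug-free cells, alongside control IgG, and probe for her protein before ordering knockouts.

Because R combines f and s, it cannot prove dissociation in living cells. The mechanism is unresolved and the evidence covers few conditions, so her own Rictor measurement matters.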